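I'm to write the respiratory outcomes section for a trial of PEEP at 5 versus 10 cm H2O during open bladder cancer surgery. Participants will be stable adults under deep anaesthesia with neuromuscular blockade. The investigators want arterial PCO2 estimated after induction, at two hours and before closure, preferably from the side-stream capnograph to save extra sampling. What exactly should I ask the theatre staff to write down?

I should ask for the reading at the end of a 4-second expiration that follows a 10-second inspiratory hold. With that breath, the usual average shortfall of 5–6 mm Hg is gone altogether, and I can expect a value 1–2 above pre-hold arterial PCO2.

The plain end-tidal number is tempting, but it reflects dilution by dead space as well as arterial CO2. PEEP can alter dead space, so I could mistake a difference in dilution for a difference in the blood. Adding the same constant to both arms would do nothing about that.

My instructions need to be identical at all three time points. Staff will check that the patient is passive and can tolerate apnoea, set the rate to 10 and the inspiratory-to-expiratory ratio to 1:2, hold at end-inspiration for 10 seconds, record the end of the first exhalation, and return to the trial settings.

For the sample size, I'll keep a measurement standard deviation near 3 mm Hg, since the hold doesn't tighten the scatter in surgical patients. Any one value could be off by about 8.

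I mustn't write that a closed gap means no dead space. Perhaps the pause improves mixing and opens alveoli, or perhaps CO2 just piles up enough to hide the dilution. If it's the latter, PEEP's effects on dead space and cardiac output could shift the agreement between arms.

So I want a check in several patients from each arm, at gases they need anyway: blood first, then ordinary end-tidal, long expiration alone and the full manoeuvre. If long expiration is enough, I'll delete the hold. If neither matches, the outcome must come from blood.

I'll specify the post-hold reading, subject to that check, and require arterial sampling for unstable or hypocapnic patients and any decision that hinges on 8 mm Hg.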